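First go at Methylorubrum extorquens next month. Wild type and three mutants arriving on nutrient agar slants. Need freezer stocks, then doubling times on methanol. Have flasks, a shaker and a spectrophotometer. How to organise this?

Freeze stocks first, then establish the strains on succinate before testing methanol, since the mutants may be unable to use it. Allow about three weeks.

1. On arrival, streak onto nutrient agar and incubate at 30°C for three to five days. Expect small pink colonies, and keep the slants as backups.
2. Grow a colony of each in a mineral medium such as MP or Hypho with 15 mM succinate, using nutrient broth for any that struggle. Freeze several vials each at -80°C in 8% DMSO or 20% glycerol, and check that one revives.
3. Start three succinate precultures per strain from separate colonies. Wash and transfer into medium with 0.5% v/v methanol, added after autoclaving. Expect a lag during this adaptation passage.
4. Dilute growing cultures to OD600 0.02 in fresh methanol medium, using 25 to 50 mL per 250 mL flask at 30°C and 200 rpm. Run succinate controls alongside.
5. Read every two hours over at least three doublings. Plot ln(OD) against time and divide 0.693 by the slope of the straight portion. Wild type should double in roughly three to four hours, so an evening start at lower OD puts the useful readings in working hours.

If a mutant grows on succinate but stays flat on methanol, follow it for five days before recording no growth.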